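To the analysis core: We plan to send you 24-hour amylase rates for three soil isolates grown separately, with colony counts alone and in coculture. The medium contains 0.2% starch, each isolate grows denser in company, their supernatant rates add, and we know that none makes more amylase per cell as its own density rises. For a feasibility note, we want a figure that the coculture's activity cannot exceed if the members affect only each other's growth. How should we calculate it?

You are carrying an output measured at one population size over to another. When output levels off with crowding, a per-cell figure exaggerates both the gain from extra cells and the loss from fewer. Secreted amylase can behave this way, so per-cell predictions can suggest interactions that don't exist.

However, all your counts rise, and you want only a ceiling. Any levelling off would put the true growth-only value below the proportional estimate, which remains a valid upper limit.

Go ahead with ordinary scaling. Divide each monoculture rate by its count, multiply by that isolate's coculture count, and report the total as your upper bound. No further cultures are needed.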